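You might dismiss an antiviral coating because it does no better than bare steel. But during long wet contact, steel itself can sharply reduce recoverable virus. You need an inert plastic surface to see that both are working.

Psychologists meet this when inducing feelings of detachment. Their control, a nature video watched alone in dim light, also leaves people detached, possibly through passive immersion, so the induction looks feeble. Each yardstick does some of the treatment's work.

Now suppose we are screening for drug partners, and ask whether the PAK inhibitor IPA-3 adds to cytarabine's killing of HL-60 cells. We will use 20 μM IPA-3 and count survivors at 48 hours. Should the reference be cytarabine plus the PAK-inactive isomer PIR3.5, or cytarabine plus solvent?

The closer chemical match is attractive, but it is another compound, and a reference that moves the outcome swallows the gain you are seeking. PIR3.5 is our steel and our video. Alone, under these conditions, it can kill most HL-60 cells, far more than IPA-3 does. You could discard a useful combination as antagonistic.

So take the solvent, and include each drug alone. Before trusting PIR3.5 in any line, test it against solvent at 5, 10 and 20 μM. Its failure tells you nothing about how IPA-3 kills, which calls for an unrelated inhibitor and PAK depletion. Seed every well equally, too, because density can change how much IPA-3 each cell takes up, and check that uptake by the drug's own fluorescence.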